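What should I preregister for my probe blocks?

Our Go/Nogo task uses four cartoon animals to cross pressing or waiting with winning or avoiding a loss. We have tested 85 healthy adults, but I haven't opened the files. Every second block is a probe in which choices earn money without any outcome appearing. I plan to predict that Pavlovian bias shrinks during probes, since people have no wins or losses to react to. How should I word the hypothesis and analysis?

Best answer: Predict an increase. The animals still signal gain or loss during probes, and people tend to cut back their pressing mostly for the loss cues. That can make the bias about 1.4 times as large while total accuracy edges upward. Support for this is limited, so register the direction and estimate the size yourself.

Calculate accuracy for each person, condition and block, then fit this mixed model:

accuracy ~ action × valence × block type × centered block number

Give nogo, avoid and probe the code +0.5, and their opposites −0.5. Your hypothesis is a positive action × valence × block type coefficient. Include its participant random slope if estimable, or you may overstate precision. Block number belongs there because probes come later on average.

Also commit to reporting all four conditions before interpreting that coefficient. Unseen outcomes might reduce perceived control and strengthen Pavlovian responding. However, simple reluctance to press can give the same interaction when go-to-win remains near ceiling, so a confirmed prediction would not establish the mechanism.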